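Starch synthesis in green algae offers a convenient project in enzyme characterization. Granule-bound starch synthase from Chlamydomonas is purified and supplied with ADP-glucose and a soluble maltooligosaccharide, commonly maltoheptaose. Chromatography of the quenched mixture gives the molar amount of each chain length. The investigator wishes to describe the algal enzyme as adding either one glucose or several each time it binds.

One acceptor cannot settle this, because rate and mechanism may change abruptly with length. The barley counterpart looks distributive on short chains, but roughly triples its activity and appears processive from about eight units. A seven-unit acceptor can thus yield misleadingly reactive products. Evidence for other species is thin, so measure rates across lengths at equal, subsaturating molarity. Follow maltotriose alongside an acceptor beyond any jump, provisionally eight units or longer. Compare both profiles, at matched glucose incorporation, with a single-addition model using those rates, and classify each length separately.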